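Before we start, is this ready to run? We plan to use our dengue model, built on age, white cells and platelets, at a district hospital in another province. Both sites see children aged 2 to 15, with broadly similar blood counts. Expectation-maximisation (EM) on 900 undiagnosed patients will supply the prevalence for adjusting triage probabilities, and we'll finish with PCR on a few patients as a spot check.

Reviewers will ask about age coverage, but your ranges are identical.

My concern is that one component is taken on trust while another is estimated, since the estimate then has to make up for any misplaced trust. In brain perfusion MRI, declaring the surrounding fluid signal-free causes its real signal to be booked as extra blood flow in grey matter.

You are trusting that cases and non-cases each score exactly as they did at home. Broad similarity doesn't ensure that, and EM probably converts the leftover differences into prevalence. For dengue it typically lands about a fifth too high, which would overstate children's risks. Averaging unadjusted predictions usually has less bias, but can also be far off.

So make PCR the source of your prevalence, and do it first. Test about 400 consecutive eligible children irrespective of score, for ±5 percentage points. Add logit(confirmed prevalence) − logit(training prevalence) to each prediction's logit, and check calibration on held-out confirmed patients before using it for triage.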